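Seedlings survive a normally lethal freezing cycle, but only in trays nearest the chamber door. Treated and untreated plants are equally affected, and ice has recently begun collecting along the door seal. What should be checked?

Check the door seal first, and the temperature the seedlings actually reach. The ice suggests that warm, humid room air is leaking in, probably keeping nearby trays above their killing temperature. Equal survival in treated and untreated plants also points to the chamber.

- Look for a torn gasket, loose latch or sagging hinge. After defrosting, close the door on a strip of paper at several points. Wherever it slides out easily, adjust the door or replace the gasket.
- Inspect the evaporator and fans, since leaked moisture can ice the coil and weaken circulation. Defrost fully and move trays clear of vents.
- If temperatures prove even, check whether the door seedlings really freeze, because they can survive by supercooling. Water trays equally and add ice chips at about −2 °C to start freezing.

The quickest test is one loaded cycle with thermocouples at seedling height at the door, middle and back, first compared in ice water. Run the leads through the cable port so they don't create another leak. A warmer minimum or shorter cold period by the door would explain the survivors.

After repairs, confirm that untreated seedlings die in every position. Until then, use only positions verified to reach the target, randomize treatments within them, and repeat any comparisons that relied on the door trays.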